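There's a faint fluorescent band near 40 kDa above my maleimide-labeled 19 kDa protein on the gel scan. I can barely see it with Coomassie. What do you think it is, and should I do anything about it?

It's most likely a little dimer of your protein, since 40 kDa is about twice 19 and fluorescence picks up traces that Coomassie barely shows. If the main band is strong and clean, I'd carry on for most uses.

To check, run freshly heated samples with and without 50 to 100 mM DTT, alongside unlabeled protein. Leave out bromophenol blue if it interferes with your scan. If the band disappears with DTT, it's disulfide linked. A fluorescent disulfide dimer implies a second cysteine or some labeling on lysines, because a cysteine carrying dye can't also form the bond. If the dye's position matters, check it by peptide mapping. Next time, confirm reduction on a nonreducing gel before labeling. Some engineered cysteine dimers resist TCEP, so start with 10 mM DTT for 30 minutes, desalt thoroughly, and label immediately at pH 7.0 with about a fivefold dye excess for two hours.

If it survives reduction, it could be a stubborn dimer or a contaminant with reactive cysteines, which can look disproportionately bright. A blot against your protein or its tag will distinguish them. Size exclusion on a Superdex 75 should remove either if it's also larger in solution, with ion exchange as the fallback.

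Measure the band's share of the lane fluorescence on an unsaturated scan, since overexposing the main band exaggerates minor ones. A few percent is fine for routine work, but I'd clean it up for single molecule or oligomerization measurements.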